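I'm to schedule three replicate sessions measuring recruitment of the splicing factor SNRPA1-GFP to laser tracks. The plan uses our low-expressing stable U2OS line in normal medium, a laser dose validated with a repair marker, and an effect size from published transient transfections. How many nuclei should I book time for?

Too little damage would be the obvious concern, but the dose is validated.

What bothers me is taking an effect size from cells with plenty of a component that has competing uses. With less to go round, the established use may leave nothing for mine. In antibiotic-making E. coli, deleting rival consumers of a sugar precursor can greatly lift output even when supply looks adequate, though that behaviour isn't fully explained.

My rival consumer is splicing. I should expect a nearly flat trace, so the borrowed calculation would buy three sessions of misleading negatives.

The stripe is probably limited by free SNRPA1, so I'll book a pilot first. It will compare vehicle, an hour of 50 μM DRB to inhibit transcription, an hour of 100 nM spliceostatin A to inhibit splicing, and transient expression at two to four times our level. I'll calculate replicate sizes from the enrichment and scatter in those conditions.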